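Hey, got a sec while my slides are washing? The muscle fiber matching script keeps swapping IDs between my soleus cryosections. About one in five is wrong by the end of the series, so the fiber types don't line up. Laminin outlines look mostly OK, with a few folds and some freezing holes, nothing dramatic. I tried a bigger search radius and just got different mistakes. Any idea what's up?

Most likely your sections aren't aligned well enough before matching. Each cryosection stretches and rotates a little differently, and soleus fibers look so alike that a shift of half a fiber width can make the neighbor the best match. A bigger radius just offers more wrong candidates. Errors also carry forward, so 2% per step becomes about one in five after ten steps.

For a quick check, overlay the laminin images from the first pair with swaps in two colors, then look at the masks there.

- If swaps come in patches where the outlines are offset, it's alignment. Do a rigid registration followed by an elastic one, such as bUnwarpJ in Fiji, with the folds masked out. Then reduce the radius to about half a fiber diameter.

- If they start at folds or holes, fibers are probably being merged or split, even where the staining looks fine. Correct those masks or exclude the fibers.

- If errors jump everywhere at one section, it may be flipped, out of order or following a gap. Correct it, or match across it if it's damaged.

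In the script, match one to one by outline overlap, starting with an intersection over union of at least 0.5, and let doubtful fibers stay unmatched, since a forced match can displace its neighbors. Working outward from your best middle section also shortens the chain of errors.

If you only need fiber types, you can avoid matching by staining a spare section for laminin and myosins I, IIa and IIb together, using isotype-specific secondaries.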